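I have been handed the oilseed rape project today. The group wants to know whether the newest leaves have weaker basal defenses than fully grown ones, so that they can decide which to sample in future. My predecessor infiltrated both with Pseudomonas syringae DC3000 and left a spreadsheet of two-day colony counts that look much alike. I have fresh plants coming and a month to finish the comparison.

First I need to request an existing coronatine-deficient mutant and infiltrate it beside its DC3000 parent. The spreadsheet only tells me that the wild type grows equally. In Arabidopsis, that can happen even when young leaves are less resistant, probably because coronatine turns down salicylic acid defenses. Since it acts inside the leaf, using a syringe hasn't ruled this out.

I'll take both ages from the same plants and verify equal day-zero loads. OD600 0.0002 in 10 mM MgCl₂ with a 48-hour harvest is my starting point, though this host needs a pilot to settle dose and replication. Then I'll do three independent runs.

For each strain I want mean log₁₀ CFU/cm² in young leaves minus that in mature ones, with an interval, plus a test of the age × strain interaction. The mutant is my primary readout. If it favors young leaves while the parent shows no gap, the mature leaves have resistance that the parent overcomes.

I shouldn't assume that outcome. Labs disagree even for Arabidopsis, and virulent strains don't always hide age effects. Running both will show me whether they do here.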